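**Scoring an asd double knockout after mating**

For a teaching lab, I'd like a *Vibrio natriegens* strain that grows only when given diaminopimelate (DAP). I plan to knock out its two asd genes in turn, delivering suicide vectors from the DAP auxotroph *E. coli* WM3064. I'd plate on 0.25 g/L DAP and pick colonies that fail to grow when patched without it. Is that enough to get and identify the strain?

No. Removing the second asd gene yields no mutants at that DAP concentration, while your donor grows on those plates and passes your patch test. The deletion failure is unexplained, and the evidence is modest and confined to DSM759 Δdns, so check your stock before writing the class around it.

After the first knockout, make two recipients. One gets a plasmid expressing asd without your homology arms. The other gets empty vector and is fed DAP, lysine, threonine and methionine. Run the second knockout on both in parallel. To exclude WM3064, give the recipients a kanamycin-resistance helper plasmid and select on 250 µg/mL kanamycin. Accept only chromosomal deletions confirmed by PCR.

If the fed recipient gives DAP-dependent mutants, you have your strain. If neither gives mutants, troubleshoot the editing and asd expression. Complementing first isn't guaranteed, and if only that works, you'll have a double knockout that still makes DAP.

Unless the fed recipient delivers, teach with a ΔthrA ΔmetL auxotroph, which grows with threonine and methionine at 0.2 g/L each.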